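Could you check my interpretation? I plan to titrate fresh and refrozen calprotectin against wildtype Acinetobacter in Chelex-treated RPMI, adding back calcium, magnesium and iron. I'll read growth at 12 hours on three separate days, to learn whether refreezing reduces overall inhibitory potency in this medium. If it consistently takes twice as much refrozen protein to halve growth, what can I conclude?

Your cells will be short of several nutrients together, which misleads people when they assign the outcome to just one. Calprotectin withholds both manganese and zinc, so in a zinc-uptake comparison, manganese starvation can drag wildtype down and conceal a mutant's defect. Reports vary, and anyone asking that question should check with 25 µM manganese and no added zinc.

You, however, are asking about total inhibition of one strain. Manganese starvation may well occur, but it is part of the activity you want to measure, and supplying excess would cancel that part.

Keep your medium as planned. Normalize to wells without calprotectin, inspect the curves and make sure the fits converge. A reproducible doubling would mean that the refrozen protein is about half as potent under these conditions.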